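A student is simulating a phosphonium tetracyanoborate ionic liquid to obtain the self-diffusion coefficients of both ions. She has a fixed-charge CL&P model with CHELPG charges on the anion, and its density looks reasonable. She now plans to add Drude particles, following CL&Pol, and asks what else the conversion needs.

Charges that behave well without polarization can fail with it.

**1. What could her current charges do?** They can make the polarizable anions aggregate, slowing both ions roughly four- to sevenfold.

**2. What should she change?** She should compute atomic dipole moment corrected Hirshfeld (ADCH) anion charges in Multiwfn, average equivalent atoms, and enter them, totaling −1, before adding Drudes. She should scale only cation–anion Lennard-Jones well depths, since scaling every pair makes diffusion far too fast.

**3. How can she confirm it worked?** The evidence is narrow, so she should compare both density and diffusion with experiment.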